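Small-looking centrioles need not be small. In expansion microscopy, cells are anchored to a gel that swells to enlarge them. Prolonged anchoring with methacrolein leaves these dense organelles lagging behind the gel, probably through overfixation, so their sizes read low.

Likewise, blood vessels on chips become tumour-like when fed medium from tumour cultures, but large proportions distort them until flow is unreliable, probably through overstimulation. In each case, a necessary treatment spoils the product when overdone.

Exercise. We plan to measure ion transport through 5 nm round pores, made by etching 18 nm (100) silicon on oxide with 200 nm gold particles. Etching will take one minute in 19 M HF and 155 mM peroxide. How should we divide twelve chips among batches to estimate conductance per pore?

Solution. Every batch shares one untested treatment strength. If that overshoots, replication merely repeats the defect. Peroxide here stands where anchoring time and tumour medium stood, although the resulting damage is peculiar to thin silicon. At 155 mM, gold moves laterally, probably because oxide bars its descent, and cuts slits under 10 nm wide and up to micrometres long. Their extra area would inflate the conductance attributed to each pore.

Roundness requires about 20 mM peroxide, even in an HF-rich bath. Spend one chip testing fresh water, 49% HF and 30% peroxide at 160:320:1 by volume for 60 seconds, with full HF precautions. Inspect it by SEM, reserving two chips for halving the peroxide if slits appear. Only then divide the other nine among three independently mixed baths.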